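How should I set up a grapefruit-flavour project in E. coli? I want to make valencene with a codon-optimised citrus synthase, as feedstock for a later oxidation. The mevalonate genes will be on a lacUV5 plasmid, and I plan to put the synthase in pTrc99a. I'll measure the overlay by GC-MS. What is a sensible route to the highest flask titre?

**Best answer:** Build a T7 version alongside your trc construct. Codon optimisation and high copy number don't guarantee that a synthase plasmid is adequate. With your type of pathway, the Streptomyces pentalenene and epi-isozizaene synthases make roughly threefold more in a T7 system. Chamomile α-isocomene synthase gains little, so for valencene, lost titre is a risk to check. Plant origin won't tell you the answer.

Clone your gene into pBbE7a and transform a host that supplies T7 polymerase, such as DH1(DE3), together with the lacUV5 pathway on a p15A backbone. Copy that entire arrangement, as the known benefit belongs to the combination. Put your trc construct into the same host with the same pathway plasmid.

Grow replicates at 37°C in EZ rich medium with 10 g/L glucose. At OD600 near 0.6, add 0.5 mM IPTG, then give them 72 hours at 30°C under 20% decane. Quantify against a valencene standard. Adopt T7 if it comes out ahead, and otherwise stay with trc.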